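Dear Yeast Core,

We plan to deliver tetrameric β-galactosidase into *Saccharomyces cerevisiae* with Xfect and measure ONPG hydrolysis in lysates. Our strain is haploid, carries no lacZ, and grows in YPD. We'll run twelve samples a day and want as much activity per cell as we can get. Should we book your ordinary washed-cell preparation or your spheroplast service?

Dear colleagues,

Background activity is the customary concern with this assay, but a strain without lacZ has essentially none.

Your choice turns on whether a large molecule needs an obstacle taken out of its way. Size makes that seem obvious, yet size alone doesn't tell you what limits entry when a carrier is involved. A preparatory step adopted on those grounds can survive indefinitely, because each successful run appears to justify it.

Here the step is wall digestion. Spheroplasts would give you a signal, and you would probably credit the digestion, then go on paying for twelve fragile preparations a day. In fact, Xfect gets this enzyme, all 465 kDa of it, into intact *S. cerevisiae* about as well as into spheroplasts. The route is unknown, and the evidence is too narrow to exclude a small difference, but there is no demonstrated benefit to pay for.

Please book the washed cells, and use the first session to compare PBS with 10 mM MES, pH 6.0, without added salt, at both early and mid-log phase. Early-log cells in MES give more than double the standard PBS result in *Candida utilis*, though your strain may differ. Use about 4 × 10⁷ cells/mL, complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, and allow an hour for uptake. Assay free enzyme in both buffers too, so that faster catalysis isn't counted as better delivery.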